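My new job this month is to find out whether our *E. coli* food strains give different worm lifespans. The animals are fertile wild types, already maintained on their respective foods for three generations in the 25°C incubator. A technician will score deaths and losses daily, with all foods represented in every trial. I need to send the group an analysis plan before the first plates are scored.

My reflex is logrank, but when do I expect these worms to differ? Mostly before about day 10 of adulthood. Survivors on the worse food may then last just as long or longer, cancelling part of the early signal. I could miss a gain of roughly 15% in the mean.

So I will commit now to generalized Wilcoxon as primary, since it gives early deaths more weight. For each food against the control, I will run `survdiff(Surv(day, dead) ~ diet + strata(trial), data = pair, rho = 1)` in R, then correct for multiple comparisons. Logrank, with `rho = 0`, goes in the same table whatever it shows.

Someone will ask how large a difference we can exclude. That must come from the confidence interval for the difference in Kaplan-Meier means. I cannot get it from a logrank p-value.

The evidence for this timing comes from one laboratory, so I should check it. I will calculate daily mortality as −ln(1 − deaths/number at risk), average over at least five trials, and plot it on a log scale, looking for an early gap that closes.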